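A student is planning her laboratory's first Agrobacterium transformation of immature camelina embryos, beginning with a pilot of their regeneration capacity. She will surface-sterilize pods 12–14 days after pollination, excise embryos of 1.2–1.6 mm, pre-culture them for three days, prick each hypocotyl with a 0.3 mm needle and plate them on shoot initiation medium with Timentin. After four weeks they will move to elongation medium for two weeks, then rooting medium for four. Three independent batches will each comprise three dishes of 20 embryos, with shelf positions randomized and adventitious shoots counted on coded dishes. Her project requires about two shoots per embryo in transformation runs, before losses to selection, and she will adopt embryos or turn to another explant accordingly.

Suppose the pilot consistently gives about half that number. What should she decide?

One shoot per embryo against a requirement of two looks like an easy decision, so let us ask how she could abandon embryos and later regret it. Three consistent batches, randomized shelves and coded dishes make chance or biased counting unlikely explanations. The narrow size window also limits variation in developmental stage. We can trust the number for the conditions she tested.

Could those conditions have held regeneration back? Timentin can influence shoot formation, but she will need it in transformation runs, so it belongs in the pilot. The same goes for needle damage. Losses during rooting could reduce the number of plants, but would not explain a shortage of adventitious shoots.

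The larger gap is that her requirement applies to transformation runs, and none of these embryos has met Agrobacterium. Real runs add inoculation and several days of co-cultivation, just when wounded cells are changing fate. We might assume that this can only lower the yield, since infection often causes browning and cell death. If so, the pilot would be a ceiling and she could stop now. However, adventitious shoots arise partly as a response to injury, and even disarmed bacteria can alter stress and hormone signalling around a wound. Infection could therefore recruit more cells into regeneration than a fine sterile prick does. Every batch shares this omission, so their agreement tells us nothing about its direction or size. A doubling is less likely than a smaller gain or a loss, but her laboratory has no previous runs with which to exclude it.

She should postpone the choice and make one further comparison, testing pricked embryos with and without the intended inoculation and co-cultivation, followed by Timentin and no selection. If the inoculated embryos approach two shoots each, she should adopt them, and otherwise turn to another explant. We can be fairly confident that rejecting embryos on the pilot alone risks discarding a workable system.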